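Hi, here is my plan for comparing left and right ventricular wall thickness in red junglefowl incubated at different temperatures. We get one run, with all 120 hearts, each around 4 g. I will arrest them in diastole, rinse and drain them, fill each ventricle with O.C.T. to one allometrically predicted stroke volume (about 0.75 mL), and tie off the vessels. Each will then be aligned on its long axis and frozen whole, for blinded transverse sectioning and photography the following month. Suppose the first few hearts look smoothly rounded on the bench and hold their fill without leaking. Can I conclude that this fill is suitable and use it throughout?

We want wall thickness at a comparable distension, so let's follow a heart through to the section. Diastolic arrest limits differences in contraction, draining removes residual fluid, and alignment and blinding handle oblique cuts and reader bias. O.C.T. can draw some water from tissue, but that should be minor with prompt freezing.

Next we have 1.5 mL going into a heart with roughly 3.8 mL of muscle. Stroke volume is less than end-diastolic volume in life, which sounds safe, but ours is only an allometric prediction, and an excised heart has lost its surrounding support. The thin right wall will stretch much more readily than the left. A smoothly rounded, leak-free heart could therefore already be overdistended.

Then we freeze it. O.C.T. is mostly water, so it can expand by up to about 9%, or 0.07 mL per ventricle. If the wall stretched evenly, we would get at most about 6% thinning, which we might tolerate. But the heart freezes from the outside inward, and we have tied off the exits. The core thus expands inside a wall that is already stiff and brittle, and the pressure can bulge or split the weakest part, probably the right ventricular free wall. That would distort one side of our comparison more than the other. If incubation temperature changes heart size, a fixed fill also leaves the smaller hearts fuller, so the damage could mimic a treatment effect.

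We cannot tell from these numbers whether 0.75 mL will actually cause damage. However, the bench inspection comes before the step that would cause it, and by next month's sectioning all 120 hearts will be committed.

So we cannot accept the fill on appearance, because the risk of irreversible right-wall distortion remains untested. Before the run, we should freeze and section a few spare, size-matched chicken hearts at 0.75 mL and lower fills, using the exact protocol. We then take a fill that leaves both chambers open and their walls intact without ballooning, and scale it to each heart's mass.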